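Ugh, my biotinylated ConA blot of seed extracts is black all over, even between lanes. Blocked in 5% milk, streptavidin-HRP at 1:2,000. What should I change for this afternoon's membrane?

Drop the milk, because ConA binds its glycoproteins and coats the whole membrane. Start with a fresh blot.

- Block for an hour in 3% high-purity BSA in TBS with 0.1% Tween-20.
- Use ConA at about 0.5 to 1 µg/ml in TBST with 1 mM each of calcium and manganese chloride, which support binding.
- Dilute streptavidin-HRP to 1:20,000, also without milk.
- Wash four times for five minutes after each incubation, and start with short exposures.

Include a strip without ConA, since seeds contain biotinylated proteins. If that strip is dark all over, dilute the streptavidin further. If only the ConA blot is dark, switch to a carbohydrate-free blocker. Genuine bands should fade when ConA is preincubated with 0.2 M methyl α-mannoside.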